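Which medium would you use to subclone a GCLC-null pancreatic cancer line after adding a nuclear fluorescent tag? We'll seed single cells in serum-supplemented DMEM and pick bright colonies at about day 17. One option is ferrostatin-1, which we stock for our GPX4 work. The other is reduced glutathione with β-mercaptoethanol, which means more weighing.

**Best answer:** The first option borrows a rescue from another lesion in the same pathway. Losing a cofactor needn't resemble losing an enzyme that uses it, because the cofactor has other users and the enzyme may have substitutes. Ferrostatin-1 covers the ferroptosis that follows GPX4 loss, but your cells lack glutathione, and you could end up with empty wells and blame the tag.

GCLC-null pancreatic cells can die mostly by apoptosis, without a rise in lipid peroxides. Ferrostatin-1 is unproven here and unlikely to suffice. Take the second option, with freshly dissolved glutathione at 3 mM (0.92 mg/mL) and β-mercaptoethanol at 100 µM. Don't swap in the ethyl ester, which may not refill the cells, or drop the β-mercaptoethanol because four-day growth looks fine without it.

Published experience is mixed, so also seed 2,000 cells per 60 mm dish in each medium, and compare colonies at days 10 and 17.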